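Virgin female mice that first meet pups with the laser off stay parental during later optogenetic activation of hypothalamic neurons that otherwise suppress pup retrieval. One baseline session is enough to make a working manipulation look ineffective, so stimulate during the first encounter.

The likely reason is that an unstimulated first encounter teaches parenting that stimulation can no longer override.

Keep females pup-naive, and habituate them to the room and tether without pups. Skip familiarisation and screening for retrievers, which may act like a baseline.

A workable schedule, though not shown to be the best, is laser ON, OFF, then ON, with about fifteen females per group. Give fluorophore controls identical order and light delivery. Keep the spacing fixed, with at least 24 hours between sessions. Place one or two pups aged one to four days opposite the home-cage nest. On snout contact, deliver 20 ms blue-light pulses at 20 Hz for 2 seconds, with 5 mW at the fibre tip. Remove the pups five minutes after first contact, or immediately if one is bitten.

Record pups retrieved, retrieval latency and time in the nest with pups, treating non-retrievers' latencies as censored. Test the group-by-session interaction, because an overall group effect may be absent. Expect controls to improve each session, while stimulated females retrieve fewer pups, more slowly, in the third. This schedule cannot separate acute from cumulative effects, and OFF is not a pre-stimulation baseline.

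If you need individual scores, first check that OFF-to-ON changes vary more among stimulated females than controls and are not explained by locomotion, expression or fibre placement. Then try d = OFF − second ON for fraction retrieved and fraction of time in the nest with pups. Calculate z = (d − mean control d) / s, where s is the pooled within-group standard deviation of d, and average both z values as a provisional suppression score.

The order effect holds for retrieval latency when activating perifornical urocortin-3 cell bodies, and may not extend to parenting duration. Check before relying on it with other circuits, methods or species, where stimulating first remains the best bet. Baselines remain reasonable in mothers, which already have pup experience, though bench experience suggests this stimulation does not disrupt their parenting.

If you need a pre-stimulation baseline in another system, randomise naive opsin and fluorophore females to one unstimulated pup session or a pup-free session before ON, OFF, ON. Keep the baseline only if it leaves the opsin-control difference in the second ON session intact.

By default, keep females pup-naive, stimulate from the first encounter, and run ON, OFF, ON against identically tested controls.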